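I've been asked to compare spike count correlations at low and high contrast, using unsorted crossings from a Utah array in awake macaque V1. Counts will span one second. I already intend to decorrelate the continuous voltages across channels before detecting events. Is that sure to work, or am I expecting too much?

For this purpose, I can rely on it. Untreated, these arrays give many crossings that coincide within ±0.5 ms on separate electrodes, with generally higher correlations. Whitening takes out the bulk of those coincidences and preserves rates and waveforms on most channels, though I can't promise every channel.

Whether real submillisecond synchrony survives remains open, but my question concerns one-second counts. I'll estimate the background covariance C, multiply the filtered voltages by C^(−1/2), threshold at 6σ of the whitened background, and compare contrasts on those counts.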